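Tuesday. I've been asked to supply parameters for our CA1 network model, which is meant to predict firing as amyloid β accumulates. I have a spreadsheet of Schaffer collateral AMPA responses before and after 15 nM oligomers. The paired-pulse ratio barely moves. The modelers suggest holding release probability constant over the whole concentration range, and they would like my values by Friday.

If I fix that parameter, every firing prediction inherits something these recordings cannot establish. A steady ratio is compatible with changed release. Nor can I extrapolate from one concentration, since release may climb at low doses and drop at several hundred nanomolar.

What I need most is FM1-43 or pHluorin imaging across the modeled range, because neither reads release through AMPA receptors. I'll let that outweigh the spreadsheet.

Why might the ratio sit still? Oligomers could desensitize receptors in advance, leaving less for the first pulse to desensitize and offsetting the expected fall. That account is unreplicated, and labs don't agree that desensitization normally pulls the ratio down, so I must check it here before modeling it.

I'll request supporting recordings with 100 µM cyclothiazide blocking desensitization in both oligomer and vehicle slices. Time-matched slices without the drug will show what it does by itself. A falling ratio with a growing first response would point to more release.

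On Friday I'll mark release as undetermined and ask for simulations with it raised, unchanged and lowered.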